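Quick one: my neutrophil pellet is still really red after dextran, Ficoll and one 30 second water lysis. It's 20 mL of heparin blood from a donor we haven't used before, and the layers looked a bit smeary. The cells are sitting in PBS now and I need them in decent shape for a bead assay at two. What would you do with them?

I'd do one more short lysis now. A single round often leaves red cells behind, and neutrophils tolerate a second well if you time it strictly.

1. Spin at 300 g for 5 minutes, remove all the PBS and flick the pellet loose, since leftover saline and clumps both protect red cells.
2. Add 9 mL of cold sterile water, mix gently for 30 seconds, then immediately add 1 mL of 10x PBS. Equal volumes of water and 1.8% saline also work.
3. Top up with PBS, spin at 250 g for 5 minutes and remove the red supernatant and loose ghosts.
4. Hold at about 5 million per mL at room temperature in calcium- and magnesium-free HBSS with 0.1% BSA. Restore both ions for the assay.

If the pellet is only pink, stop there, as further lysis costs you function. Count in Türk's solution so red cells don't skew your bead ratio, and look for about 95% viability with trypan blue. If it stays red, gate on CD45 or CD66b, or use a fix/lyse solution after uptake.

Smeary layers can also mean mononuclear carryover, so check a quick cytospin or scatter plot. Next time, use fresh blood, room temperature Ficoll and no brake, and let the dextran settle until the boundary is sharp.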